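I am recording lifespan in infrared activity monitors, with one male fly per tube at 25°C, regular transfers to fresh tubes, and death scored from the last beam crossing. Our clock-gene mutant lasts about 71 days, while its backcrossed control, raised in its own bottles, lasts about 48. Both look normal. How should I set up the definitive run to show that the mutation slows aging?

Test aged flies from both stocks for Nora virus by RT-qPCR before loading more monitors. This common, quiet infection travels from rearing bottles into individual tubes. In controls, it may fake a 30–60% extension, although that figure is weakly established, and 48 days is short enough to investigate.

If either stock is positive, give embryos from both three minutes in 3% bleach and two one-minute water rinses. Let fresh food restore bacteria, avoiding untested flies' droppings. Cleaned lines get reinfected, so retest before loading and late in each run. Pursue only a gap that persists.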